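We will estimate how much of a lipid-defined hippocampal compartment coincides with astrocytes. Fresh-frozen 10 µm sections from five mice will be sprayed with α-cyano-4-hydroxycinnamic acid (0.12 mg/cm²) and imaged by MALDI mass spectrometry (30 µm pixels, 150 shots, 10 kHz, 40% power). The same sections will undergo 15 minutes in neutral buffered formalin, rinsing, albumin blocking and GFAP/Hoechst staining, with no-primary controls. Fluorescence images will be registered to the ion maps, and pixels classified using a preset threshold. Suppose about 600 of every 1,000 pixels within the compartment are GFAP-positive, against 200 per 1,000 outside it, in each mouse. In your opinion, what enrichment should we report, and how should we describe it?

I'll follow the lipids and GFAP through the section. Spraying can move lipids slightly, but that, like small registration errors, would mostly blur boundaries and weaken the contrast. The lipids are recorded before any washing.

GFAP must then survive the laser. At 10 kHz, pulses arrive 100 µs apart, allowing much of the heat in the thin absorbing layer to disperse. Some damage is possible, and 40% power doesn't tell me the fluence. Still, every pixel receives the same shots, so creating this contrast would require selectively erasing two thirds of the positives outside the compartment in every mouse. That seems unlikely, and Hoechst should reveal such tissue loss. Formalin and rinsing then remove matrix, while filamentous GFAP largely stays.

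Finally, thresholding discards detail. A positive 30 µm pixel also contains neuronal material, and GFAP misses many fine astrocytic processes.

I'd report a threefold enrichment of GFAP-positive pixels, 60% inside versus 20% outside, in each of five mice. I'd describe the compartment as spatially associated with GFAP-positive astrocytes at 30 µm resolution, measured by staining after MALDI. That doesn't mean that 60% of its volume or lipid lies within astrocytes.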